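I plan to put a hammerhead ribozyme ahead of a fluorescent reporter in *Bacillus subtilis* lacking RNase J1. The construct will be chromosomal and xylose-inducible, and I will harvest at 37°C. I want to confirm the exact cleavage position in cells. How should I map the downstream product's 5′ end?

Best answer: Choose a method that accepts every form your product might take, because selective assays report only the forms they retain. Detergent gels, for example, preserve only resistant protein aggregates, so samples differing in fragile assemblies can look identical.

Ordinary adapter ligation retains 5′-monophosphates, whereas hammerheads leave hydroxyls. You would miss the fresh product and could mistake a processed one for miscleavage.

In your strain, hydroxyl ends from glmS and EndoA cleavage lose two nucleotides to an unidentified activity and emerge as monophosphates. Counting from the cut, +1 is nearly empty and +3 peaks, sometimes with further steps. I suspect the same for a hammerhead, but that is an inference. Use end-enriched sequencing with cDNA circularization, and compare a monophosphate library. An end seen only by circularization, two nucleotides before the ligation peak, would mark your likely cut.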